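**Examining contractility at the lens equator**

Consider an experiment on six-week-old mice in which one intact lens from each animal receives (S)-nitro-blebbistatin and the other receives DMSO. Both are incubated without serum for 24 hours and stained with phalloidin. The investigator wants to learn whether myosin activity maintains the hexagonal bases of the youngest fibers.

Supply both lenses with 1 ng/mL FGF2. Without it, hexagonal packing deteriorates and extra protrusions form. Even 5–25 ng/mL, however, suppresses protrusions further and tightens packing, potentially hiding the drug's action. The familiar explant differentiation dose is about a hundred times the maintenance requirement.

Use the inhibitor at 40 µM, because 50 µM makes fibers look abnormal.

These doses rest on limited, mostly qualitative evidence. Confirm that vehicle lenses resemble freshly fixed ones, with smooth hexagons at the fulcrum and lamellipodia just posterior to them, before interpreting treatment.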